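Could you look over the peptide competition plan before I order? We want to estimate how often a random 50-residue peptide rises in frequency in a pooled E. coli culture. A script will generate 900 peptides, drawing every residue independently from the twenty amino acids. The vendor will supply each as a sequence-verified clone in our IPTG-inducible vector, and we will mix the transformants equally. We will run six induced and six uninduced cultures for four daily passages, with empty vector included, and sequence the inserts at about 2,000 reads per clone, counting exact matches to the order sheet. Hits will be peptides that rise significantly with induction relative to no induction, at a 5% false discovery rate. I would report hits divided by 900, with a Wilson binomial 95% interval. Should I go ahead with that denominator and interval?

The denominator depends on whether the 900 clones are a fair sample of the peptides you want to describe, and here they are. Each is an independent draw from a defined distribution, and each arrives as its own verified clone. In a library made from degenerate oligos, I would worry about premature stops, duplicates and an unknown number of starting sequences, but your ordering scheme removes those problems. Exact matching also keeps sequencing errors from appearing as extra peptides.

Uneven representation could leave some clones too rare to test, but equal mixing and about 2,000 reads per clone make that unlikely at the outset. A peptide that disappears under induction because it is toxic has been tested and has failed to rise, so it belongs in the denominator. A clone that gains through a chance host mutation should usually gain in both arms, which your uninduced cultures account for.

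The four passages do shape the answer. A longer competition would reveal smaller advantages at first, but eventually the strongest clones would raise the pool's mean fitness and push modest winners back down. There is therefore no duration that gives a universal hit rate, and four days is a reasonable one to define yours by. Likewise, a neutral peptide can rise because its neighbors are harmed by induction. That would matter for a claim that the peptides benefit the cell, but you are asking how often they rise in frequency, and the empty vector already gives you a reference for interpreting that.

The remaining question is whether the outcomes are independent enough for a binomial interval. Sharing a pool and a false discovery threshold couples them somewhat, so coverage will be approximate. With 900 independent sequences and six cultures per arm, I expect the luck of which peptides you drew to be the main uncertainty, and that is what Wilson describes. It also behaves well if hits are few or absent.

I am fairly confident the plan is sound. Go ahead and order, and report hits divided by 900 with the Wilson interval as the fraction that rise detectably in this assay.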